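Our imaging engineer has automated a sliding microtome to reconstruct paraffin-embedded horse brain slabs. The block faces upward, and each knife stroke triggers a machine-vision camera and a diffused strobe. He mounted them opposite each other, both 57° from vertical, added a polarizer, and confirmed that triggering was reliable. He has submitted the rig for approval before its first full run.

Approval should wait for a lighting adjustment. A strobe at Brewster's angle behaves like any lamp there, isolating the wax surface while knife marks overwhelm the anatomy. With the camera and s-passing polarizer unchanged, he should shift the strobe a few degrees off the mirror direction and re-aim it. No best offset is known, so he must compare several on one face, choosing clear contrast before underlying tissue shows through, even if streaks persist. Gray and white matter may exchange brightness, so intensity rules should be set afterward from anatomy.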